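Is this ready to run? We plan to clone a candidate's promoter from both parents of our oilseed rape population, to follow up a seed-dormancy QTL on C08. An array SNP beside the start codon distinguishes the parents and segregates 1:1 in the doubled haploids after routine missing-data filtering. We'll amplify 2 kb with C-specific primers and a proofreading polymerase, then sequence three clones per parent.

One premise is untested: you infer that something is present from data with the blanks removed, in a system containing a close copy of it. Removing blanks erases the evidence of absence, and the copy may account for the readings that remain.

Should one parent lack this C08 segment, its A homoeologue could be supplying the SNP call. You would recover just one promoter and waste time troubleshooting the other.

A marker can look as good as yours from inside a lost segment, apparently because the probe binds the homoeologue, so add two checks before cloning. Inspect the discarded markers in physical order for a block failing in one parent and the same half of the lines. Then Sanger sequence, from each parent, an amplicon common to both subgenomes that spans distinguishing bases. Peaks for A alone suggest that C is lost. If both parents give double peaks and the neighbours call normally, order your promoter primers.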